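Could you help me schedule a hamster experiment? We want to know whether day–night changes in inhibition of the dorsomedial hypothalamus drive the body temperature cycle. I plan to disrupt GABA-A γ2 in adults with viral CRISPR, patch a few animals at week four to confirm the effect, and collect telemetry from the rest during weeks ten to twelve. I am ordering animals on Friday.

Order extra animals for histology. Neurons lacking γ2 can appear merely disinhibited at week four and be dying by week eight, so your telemetry could describe a lesion. The evidence is mostly qualitative and comes from the mouse paraventricular nucleus, so establish your own time course.

1. Write down what a dorsomedial lesion would predict. It can flatten temperature rhythms too.
2. At weeks four, eight and twelve, stain for cleaved caspase-3 and count neurons independently of the reporter, because patching finds only survivors. Include a non-targeting vector to check toxicity.
3. Start telemetry before injection, and compare the onset of any change with that of degeneration.
4. Test rhythmicity by replacing native γ2 in adults with a constantly expressed, guide-resistant copy. If that is impractical in hamsters, use floxed mice carrying a Cre-activated copy.
5. Verify near-normal, constant protein at four times of day, persistent inhibitory currents without a day–night difference, and survival through week twelve.

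If deletion kills neurons, you cannot attribute its late phenotype specifically to altered inhibition.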